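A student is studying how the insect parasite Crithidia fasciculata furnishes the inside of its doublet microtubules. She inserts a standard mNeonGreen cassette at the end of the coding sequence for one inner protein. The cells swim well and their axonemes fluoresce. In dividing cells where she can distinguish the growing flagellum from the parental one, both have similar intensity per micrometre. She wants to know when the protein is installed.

**Question 1. What can she conclude so far?**

She can conclude that the fusion enters growing axonemes, although the native protein might arrive later. In the related Trypanosoma brucei, a C-terminal tag can remove a late protein's bias towards the old flagellum while its location stays correct. Possible causes are replacement of the regulatory 3′ untranslated region (UTR) and disruption of interactions that delay entry. Good swimming offers little reassurance, because most inner proteins can be lost individually without slowing cells. The artefact is known qualitatively from one protein complex, so she must check whether it occurs here.

**Question 2. Which experiment matters most, and how is it analysed?**

She needs a separate N-terminal line that keeps the native 3′ UTR. She should record which UTR each construct replaces and use mNeonGreen in both, since a slowly maturing fluorophore can make an early protein seem late.

She then selects cells with two flagella, assigns old and new, traces each and subtracts background. Very weak signals are uninformative. For every remaining cell, she calculates:

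R = (new flagellum intensity ÷ its length) ÷ (old flagellum intensity ÷ its length).

She plots R against new flagellum length for each line separately.

**Question 3. How should she act on the plots?**

If R stays near one in both lines, installation during assembly is supported. If it falls well below one only with the N-terminal tag, her first construct may have concealed late addition. She should also check for values above one, which indicate enrichment in new flagella.

N-terminal tagging usually replaces the 5′ UTR and can itself perturb a protein. Any disagreement therefore calls for antibody staining or, if the structure is recognisable, electron microscopy in wild-type cells. A C-terminal fusion that keeps the native 3′ UTR would help distinguish altered regulation from interference by the tag.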